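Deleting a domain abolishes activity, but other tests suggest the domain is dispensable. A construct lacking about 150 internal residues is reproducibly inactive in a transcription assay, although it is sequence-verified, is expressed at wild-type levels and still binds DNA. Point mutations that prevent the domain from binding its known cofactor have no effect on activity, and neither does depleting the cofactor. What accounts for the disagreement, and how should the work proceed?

The results need not conflict, because they test different things. The point mutations and depletion suggest that the cofactor is dispensable, whereas the deletion removes everything else those 150 residues do and joins two regions that are normally apart. My best bet is that the deletion disrupts the protein's architecture, so the activity may reside in an intact neighbouring segment. Normal expression and DNA binding do not show that the activation region is folded or correctly positioned.

The possibilities, likeliest first, are these:

- The deletion changes spacing or strains the neighbouring domains. Replace the segment with flexible linkers of about 15 and 40 residues, a scrambled or unrelated sequence of the same length, and separately an unrelated folded domain of similar size. Rescue would show that its particular sequence is unnecessary for this activity, though other functions need testing separately.
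- The boundaries clip an adjacent element. Check an AlphaFold model and an orthologue alignment, then move the junctions into poorly conserved loops.
- The region has a second function, such as binding another partner, oligomerising or carrying an activating modification. Test clustered substitutions on conserved surfaces away from the cofactor site.
- The protein fails to reach its targets in cells. If DNA binding was measured in vitro, check nuclear localisation and promoter occupancy by ChIP, and add a nuclear localisation signal if needed.

I would check localisation first, then compare the replacements and one redesigned deletion with wild type and the original deletion in a single experiment. Titrate the DNA over at least a tenfold range and include the point mutants, because a saturated reporter can hide a real cofactor requirement. Testing a point mutant in depleted cells also addresses residual binding and incomplete knockdown together.

Next, tile the region and both flanks with deletions of 10 to 25 residues, using surface substitutions within compact folds. Fuse the region and each flank separately to the Gal4 DNA-binding domain to see which activates by itself. If only a flanking deletion abolishes activity and that flank works alone, assign the activity there. Even small deletions alter spacing, so follow up inactive ones with same-length replacements.

If no replacement rescues, compare the partners of wild type and the smallest inactive mutant by IP and mass spectrometry. Until then, report that the deletion abolishes activity without concluding that the domain has a specific role.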